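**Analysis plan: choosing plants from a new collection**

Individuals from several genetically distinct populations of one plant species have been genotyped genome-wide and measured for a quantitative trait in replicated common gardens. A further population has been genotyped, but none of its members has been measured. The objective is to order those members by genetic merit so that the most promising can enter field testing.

**Primary model.** Phenotypes will be adjusted for garden and block while retaining genetic differences among populations. We will fit genomic BLUP, y = μ + u + e, with Var(u) = Gσ², where the relationship matrix G includes all genotyped plants. Only the intercept will be fixed, and candidates will be ordered by predicted u.

**Rationale.** Fixed structure terms can spoil the order even within a new population. A population factor usually reduces accuracy, plausibly by absorbing contrasts that inform allele effects. Principal components (PCs) occasionally reduce it severely, plausibly because unshrunk slopes extrapolate poorly.

**Validation.** Because published experience is mixed, analysts must check both alternatives on these data. Each population will be excluded in full, and accuracy will be the correlation of predictions with phenotypes within it. We will report mean and worst losses and change models only for consistent improvement. Random folds will not guide this choice, since they keep every population in training and conceal the damage.

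**Reporting.** We will flag the ranking as doubtful if few links to training remain after removing the leading PCs' contribution from G.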